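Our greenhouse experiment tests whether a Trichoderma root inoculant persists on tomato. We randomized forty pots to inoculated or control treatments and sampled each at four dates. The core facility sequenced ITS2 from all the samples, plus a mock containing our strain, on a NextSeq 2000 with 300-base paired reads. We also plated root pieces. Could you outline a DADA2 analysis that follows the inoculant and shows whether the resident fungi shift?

Put a sliding-window quality trim ahead of DADA2's filter, and apply it to both treatments at every date. Trichoderma is among the fungi whose forward reads can break down partway through. With the poor ends attached, pairs either exceed the error limit or will not merge, and a more generous maxEE addresses only the first obstacle. A thriving inoculant could seem to have died out, with residents taking its share.

1. Clear away primers and read-through, and view each library's quality in both directions. Look for a sudden fall or broader quartiles in inoculated pots, but continue even if you see neither.

2. Use Trimmomatic's paired-end mode with SLIDINGWINDOW:5:20, which ends a read at the first five-base stretch averaging below 20. Carry forward only reads whose partners also survive.

3. Set filterAndTrim to truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Train the error model on what passes, inspecting the fit because your instrument bins quality scores. Then denoise and merge.

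4. Plot the percentage of raw pairs that merge by treatment and date, and examine any library that lags.

5. Build a second table without step 2. For each sample and genus, take log2(relative abundance with trimming / relative abundance without), and keep a separate list of genera that newly appear. Read the counts alongside, since a resident's percentage can drop simply because inoculant reads are back.

6. See whether residents with long amplicons have gone missing. Their mates must span the amplicon with 12 bases of overlap. If they cannot, lower the trimming threshold, concatenate mates or work from forward reads.

7. Judge both tables against your plates and mock. Expect only approximate agreement from a mock combined by DNA mass, given unequal genome sizes and ITS copy numbers.

Experience with this fix is limited to 250-base reads and a narrow range of fungi, so let steps 5 to 7 show how well it suits your instrument.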